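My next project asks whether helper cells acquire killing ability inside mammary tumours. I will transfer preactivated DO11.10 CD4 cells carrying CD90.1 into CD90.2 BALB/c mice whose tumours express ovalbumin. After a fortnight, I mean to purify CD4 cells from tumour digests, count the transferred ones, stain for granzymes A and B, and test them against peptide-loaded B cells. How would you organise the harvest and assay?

Skip the CD4 purification, which could remove the cells you most want. Among SMARTA donors in cyclophosphamide-treated mice with lung melanoma, many lack CD4, and these express granzymes more often at two weeks and kill peptide-loaded B cells better. This has not been established for your receptor or site, so look before selecting.

Note input purity and CD4 expression. At harvest, gate live CD90.1-positive cells against a no-transfer control, then display CD4 in an unstimulated aliquot. Check for enzyme damage using digested and untreated splenocytes. Any negative donors should show TCRβ and a peptide response, without CD8, B-cell, NK, myeloid or erythroid markers.

For killing, mix differently labelled B cells bearing cognate or irrelevant peptide 1:1. Add ten sorted effectors per target, culture for 16 hours, and compare the surviving target ratio with that in effector-free wells. This will not establish that they kill tumour cells.

If hardly any donors lack CD4, assay them as one population. Otherwise, test the subsets separately and give counts and granzymes for each and for the total.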